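A detector that depends on one feature misses every form lacking it. Bridges between mouse fetal germ cells, for instance, gain the protein TEX14 gradually. Staining for it overlooks many new bridges, whereas an earlier marker, RacGAP, reveals them.

Peptide β-sheets offer another example. Some lack the customary 4.8 Å X-ray peak, possibly because of oblique packing, and seem to have lost their structure. Infrared spectroscopy, which relies on a different property, still finds the sheets.

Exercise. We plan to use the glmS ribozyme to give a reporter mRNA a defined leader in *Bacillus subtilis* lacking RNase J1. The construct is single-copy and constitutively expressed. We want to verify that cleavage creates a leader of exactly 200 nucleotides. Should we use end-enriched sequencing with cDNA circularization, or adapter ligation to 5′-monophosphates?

Solution. One option requires a particular chemical group, so molecules born without it will be left out. Ligation resembles TEX14 staining, missing the ribozyme's fresh hydroxyl end. Circularization, like infrared spectroscopy, does without the troublesome feature.

Ligation would also give a convincing wrong length, which neither parallel predicts. In this background an unidentified activity removes two nucleotides from the hydroxyl end and leaves a monophosphate. A correct construct would therefore show a 198-nucleotide leader and almost none of 200, inviting a needless redesign. Choose circularization and look for the 200-nucleotide form. If it also finds leaders of 198, or somewhat fewer, read them as likely trimming products of the same cut.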